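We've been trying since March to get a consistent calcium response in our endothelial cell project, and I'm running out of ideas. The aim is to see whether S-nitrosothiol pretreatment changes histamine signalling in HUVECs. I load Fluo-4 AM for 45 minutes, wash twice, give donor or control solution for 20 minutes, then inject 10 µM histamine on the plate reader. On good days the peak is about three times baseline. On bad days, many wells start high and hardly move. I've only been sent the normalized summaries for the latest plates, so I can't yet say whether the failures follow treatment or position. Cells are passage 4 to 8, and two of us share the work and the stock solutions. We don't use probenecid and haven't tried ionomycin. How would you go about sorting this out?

My best bet is that the cells are already stressed or activated before histamine arrives. A high start with little response suggests raised resting calcium or high background fluorescence, and normalizing hides the difference. Get the raw traces and plate maps first, and plot baseline and absolute rise by position, treatment, operator, passage and stock. Edge patterns suggest temperature or evaporation, row patterns suggest pipetting, and failures confined to donor or control wells implicate that solution.

Rough washing or unhealthy monolayers would be my first suspect. Use just-confluent cells at passage 4 or 5, and wash gently with warm HEPES-buffered HBSS containing calcium and magnesium, never letting wells dry. Next comes dye leakage, which raises background during your 20 minute pretreatment. Try 2.5 mM probenecid during loading and afterwards, checking that it doesn't itself blunt the response. Third is deteriorated dye or overloading, so use a fresh aliquot in dry DMSO at about 2 µM with 0.02% Pluronic. Finally, check the donor solution's pH, since acidified preparations can overwhelm the buffer.

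I'd run one diagnostic plate without donor, with each of you loading half, comparing old and fresh dye with and without probenecid. Include unloaded wells and buffer-only injections, use fresh histamine, and finish with about 5 µM ionomycin. Keep the gain fixed and low enough to avoid saturation.

If bright wells barely respond to ionomycin, transfer some supernatant from matching unstimulated wells to empty ones and read it. Bright supernatant means leaked dye, while uniformly bright or rounded cells under the microscope suggest calcium overload, and punctate staining means compartmentalized dye, which room temperature loading reduces. A strong ionomycin response with weak histamine responses points to passage, desensitization or the histamine stock. If buffer alone triggers a spike, slow the injector.

Once controls behave on three separate days, reintroduce fresh donor alongside pH-matched vehicle and spent donor in randomized positions, with baseline exclusion limits set beforehand. Count spent donor as a negative control only if it matches vehicle, since its breakdown products may have effects of their own. If the controls still fail, thaw a fresh, mycoplasma-tested vial.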